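Dear student,

Seeing an antibacterial drug barely beat its solvent in mice, you might call it feeble. Yet a mixture of DMSO and polyethylene glycol can itself curb bacteria and inflammation, leaving little disease to cure. A control that helps makes real help hard to see.

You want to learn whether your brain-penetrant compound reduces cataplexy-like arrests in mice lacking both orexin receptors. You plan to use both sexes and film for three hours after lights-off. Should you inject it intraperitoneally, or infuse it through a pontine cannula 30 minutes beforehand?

Each route brings its own control procedure, and that too may relieve the condition. For the solvent, read implant and infusion, and for the infection, read arrests. With few left, you could abandon an effective compound.

Take the intraperitoneal route. Saline given that way leaves about twelve arrests per session, whereas pontine cannulation plus vehicle can leave fewer than one, a loss of roughly 95%. The evidence is slender, and the cause may be stress, so don't count on a different solvent to help. Give each mouse compound and vehicle in random order, four or five days apart. If you later need the cannula, budget for a vehicle rate near zero, which can show large increases but hardly any suppression.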